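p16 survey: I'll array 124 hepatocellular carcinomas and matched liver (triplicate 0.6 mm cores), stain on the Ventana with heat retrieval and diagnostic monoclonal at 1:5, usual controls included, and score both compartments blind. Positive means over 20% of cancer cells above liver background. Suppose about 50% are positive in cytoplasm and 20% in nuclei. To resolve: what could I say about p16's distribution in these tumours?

The obvious reading is that p16 is more often elevated in the cytoplasm than in the nucleus, in about 62 tumours versus 25. At least 37 or so would therefore be cytoplasm-positive without reaching the nuclear threshold.

This could be undone if the stain missed nuclear protein or coloured cytoplasm nonspecifically. However, diagnostic p16 monoclonals with heat retrieval routinely stain both compartments, and the positive control and nuclear-positive tumours would show that nuclei are detectable in this run. Negative controls and scoring above matched liver account for ordinary hepatocyte background. Cytoplasmic p16 is also a recognized pattern in tumours, so there is no good reason to attribute a gap this large to the method.

The straightforward reading holds. I can report cytoplasmic positivity in about half of these carcinomas and nuclear positivity in about a fifth, with rough 95% margins of nine and seven percentage points. I'll tabulate cytoplasmic-only, nuclear-only, both and neither, and describe the distribution as predominantly cytoplasmic among positive tumours.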